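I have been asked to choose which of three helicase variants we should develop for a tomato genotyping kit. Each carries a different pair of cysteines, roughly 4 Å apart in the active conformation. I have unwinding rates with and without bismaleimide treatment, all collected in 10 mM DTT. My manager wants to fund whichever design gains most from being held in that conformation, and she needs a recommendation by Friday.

Before ranking anything, I need to trust my denominators. At this spacing I should assume that each untreated variant has locked itself with a disulfide, which 10 mM DTT may leave intact. With a locked fraction f, additive activities and equally effective locks, the measured gain is at most 1/f. An excellent design that oxidizes readily could finish last.

I will therefore request new rates at 0, 10, 25, 50, 100 and 150 mM fresh DTT for each variant, its crosslinked partner and wild type. The chemical bridge withstands reduction. If only untreated enzyme slows, I have evidence for a disulfide, whereas slowing everywhere suggests general inhibition.

For each design, I will find the lowest dose and shortest incubation that bring untreated activity divided by crosslinked activity to a low plateau. That could take upwards of 50 mM, although support for this number is limited to one helicase. I will maintain the dose during unwinding to prevent reoxidation, confirm reduction by mass spectrometry, and only then rank the gains.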